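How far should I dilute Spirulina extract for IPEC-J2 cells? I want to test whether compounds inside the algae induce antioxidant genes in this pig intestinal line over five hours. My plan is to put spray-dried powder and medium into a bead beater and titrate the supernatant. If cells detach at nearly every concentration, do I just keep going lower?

Try washing the powder before you beat it. IPEC-J2 cells exposed for up to eight hours tolerate around 10 to 1,000 times more Spirulina extract that way, although some toxicity stays. Going ever lower could dilute away your signal.

To see what your lot gains, make 10 g per 100 mL in isotonic medium and set half aside. Wash the rest twice with medium by slow centrifugation, save those washes and top back up. Beat both at 4°C, check breakage under a microscope, spin 10 minutes at 200 × g and freeze portions of supernatant at −70°C.

Run both, plus washes and medium alone, on one five-hour plate. Go from 1% to 0.0001% starting powder by factors of ten, then home in on where rounding and detachment begin.

With matching limits, don't bother washing. Otherwise assay protein against a medium blank, since an improvement that vanishes at equal protein is just lost extract. If it holds and your antioxidant genes respond, quote both limits and use half the washed one, keeping an eye on cell health.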